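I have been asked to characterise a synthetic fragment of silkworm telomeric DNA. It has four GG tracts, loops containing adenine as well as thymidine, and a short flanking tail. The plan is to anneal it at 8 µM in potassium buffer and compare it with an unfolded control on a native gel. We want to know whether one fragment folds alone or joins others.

My instinct is to score anything behind the control as a dimer. But with two-tetrad DNAs that have thymidine-only loops and no tails, some monomer-formers run slightly behind unfolded strands on cold potassium gels, among the multimers. Whether that extends to this fragment is unsettled, so a band there would leave my question unanswered.

I'll start with the tests that work in that simpler family. I'll record imino NMR signals, move the sample into D2O, and look immediately and next morning. In those DNAs, instant loss of everything means monomer, while several lasting peaks mean multimer.

Since adenines and a tail might alter that behaviour, I need a cross-check. I'll dilute the DNA tenfold at fixed potassium, then potassium tenfold at fixed DNA. Peaks that grow relative to the rest should be the same ones that vanish quickly.

An NMR tube at 400 µM is also fifty times more concentrated than my gel sample. I'll bridge that gap by equilibrating at 1, 8 and 80 µM, loading equal amounts, and watching for a band that gains share or moves up. I'll report a strand number where these results agree, with the concentrations attached.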